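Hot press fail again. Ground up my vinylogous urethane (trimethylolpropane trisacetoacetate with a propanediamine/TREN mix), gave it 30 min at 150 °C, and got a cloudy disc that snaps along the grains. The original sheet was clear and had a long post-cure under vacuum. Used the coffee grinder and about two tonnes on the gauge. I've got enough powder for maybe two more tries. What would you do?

I'd put some free amine back before pressing again. Vinylogous urethanes need it for exchange, and your long vacuum post-cure probably stripped out the spare propanediamine, leaving grains that compact without welding. Insufficient heat or contact is the next suspect, followed by moisture or grinder residue.

1. Screen on pinches of powder first, or crumbs of the failed disc. Press untreated and amine-treated samples side by side between PTFE sheets. If only the treated one turns clear and tough, amine was the problem. If both do, it was the pressing conditions or moisture.
2. For the treatment, add about 5 mol% primary amine relative to vinylogous urethane groups, which is roughly 1.5 wt% TREN. Dissolve it in just enough dry THF to wet the powder, leave it capped overnight, then dry at 40 to 50 °C under moderate vacuum. Avoid propanediamine here, because it is volatile and can cyclise at the expense of crosslinks.
3. Use fine, sieved powder and slightly overfill the mould, so that the load rests on the polymer rather than the spacer. Aim for 10 to 20 MPa. Two tonnes gives about 40 MPa on a 25 mm disc and 10 MPa on a 50 mm one, so more force probably won't help.
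4. For the first full try, check the mould temperature with a thermocouple, preheat for ten minutes at light contact, and release briefly to vent. Hold for an hour at 160 °C, topping up the load, and cool below Tg under pressure.

If the disc is clearer but still grainy, press it again intact for another hour at 170 °C, which costs no powder. Bubbles mean it needs more drying. If nothing improves, spend the last portion on twice the TREN, accepting a somewhat softer network.

Should that fail too, remake the sheet with 5 to 10% excess amine groups, supplied by TREN or a longer diamine, and shorten the vacuum post-cure. If your original recipe had a severalfold excess of 1,3-propanediamine, cut that back, since it may tie up amine as cyclic aminals and suppress exchange. An ester band near 1740 cm⁻¹ in your powder, without the ketone near 1715, would point to that.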